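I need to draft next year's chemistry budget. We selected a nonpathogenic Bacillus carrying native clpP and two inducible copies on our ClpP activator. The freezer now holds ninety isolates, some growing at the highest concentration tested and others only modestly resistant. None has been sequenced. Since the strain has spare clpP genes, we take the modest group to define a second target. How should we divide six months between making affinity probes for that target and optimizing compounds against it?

Make both expenses conditional on showing that the target exists. Spare genes do not exclude clpP mutations, because a subunit with a simple assembly defect can capture normal subunits in inactive complexes. Your two groups may differ only in which copy mutated.

First, divide your colony counts by cells plated and compare with the single-copy parent. A similar frequency suggests that masking failed.

Next, measure ClpP in both strains, with and without inducer, in the presence and absence of activator. Use the treated samples to judge dosage. If the drug drives native expression far above the inserts, native mutations should give high resistance, while insert mutations could explain your modest group.

That pattern has limited support, so let sequencing decide. Read each copy and its promoter separately in about ten isolates per group. If you find missense changes, test whether one to four equivalents of purified variant suppress wild-type activity, using an unrelated protein for comparison.

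Buy genomes only for isolates with every copy intact, and expect few or none. Release the chemistry money only if these reveal a credible target.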